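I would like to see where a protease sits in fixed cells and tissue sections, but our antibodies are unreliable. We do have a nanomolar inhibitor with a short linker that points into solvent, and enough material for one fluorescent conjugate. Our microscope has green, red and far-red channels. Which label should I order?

Most people would order Alexa647 for its low autofluorescence. Choose for binding first, and start with the rhodamine Alexa488. A dye is about as large as the inhibitor and becomes part of the ligand, even on an exposed linker. An Alexa647 conjugate can be a hundredfold weaker than its rhodamine counterpart, staining live overexpressing cells yet failing after paraformaldehyde. This preference rests on one BACE1 inhibitor, so measure your conjugate's potency beside the parent, then check that it stains your fixed samples and that unlabeled inhibitor blocks the signal.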